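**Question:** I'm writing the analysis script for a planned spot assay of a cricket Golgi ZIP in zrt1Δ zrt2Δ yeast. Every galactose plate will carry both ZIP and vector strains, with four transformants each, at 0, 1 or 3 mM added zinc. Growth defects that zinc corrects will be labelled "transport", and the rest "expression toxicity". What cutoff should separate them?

**Best answer:** Plate variation is the obvious concern, but you have a control on every plate.

Your labels, though, allow a transfer only one way of doing harm. Moving a substance can injure the compartment that receives it as well as the one that gives it up, and supplements can only mend the second problem.

Here the recipient is the cytosol. Limited evidence indicates that an ER/Golgi ZIP can slow this host, probably by raising cytosolic zinc too far, with added zinc making matters worse. Your script would label such a transporter "expression toxicity" at any sensible cutoff.

Add galactose plates containing the permeant chelator TPEN at 20 µM, or less if the vector suffers. Make the primary contrast the ZIP strain's own growth with and without TPEN, and label a reproducible increase "consistent with zinc transport into the cytosol". Zinc sensitivity is only supporting evidence, because stresses can simply add. Label zinc rescue "possible organelle depletion", and no response to either treatment "unresolved".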